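Every endpoint is a deadline, and a deadline cannot distinguish those who can't finish from those who haven't finished yet.

Take morpholinos, synthetic molecules that make cells skip a segment of RNA. In flat cultures their effect peaks within days. In mature retinal tissue grown in a dish it can climb for weeks, perhaps partly because entry is slow, so an early harvest condemns a useful molecule.

Or take a TANGO2-family protein mixed with oxidised heme. You detect binding by a new absorbance peak, and many heme proteins oblige quickly. This one can take hours. Scan it once, soon after mixing, and you record a binder as a nonbinder.

In each case, expectations formed on quick systems produce a false negative. Bring that to a parasite.

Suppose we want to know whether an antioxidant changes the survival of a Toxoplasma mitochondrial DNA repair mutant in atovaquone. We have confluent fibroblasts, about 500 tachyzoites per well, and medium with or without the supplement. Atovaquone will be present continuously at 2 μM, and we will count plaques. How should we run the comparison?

The plaque is our slowly arriving signal, like the skipped RNA or the heme peak. If we adopt the week that suits untreated parasites, both arms may read zero, and we would dismiss the antioxidant without having measured survival at all. Repeat dosing helps the morpholino, but our signal comes from parasite growth, so what we must supply is time.

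These mutants can remain viable in atovaquone and still be unable to make plaques by days 5–7. So give them 4–5 hours to invade, replace the medium with drug, and do not wash it out. Inspect spare wells on days 5 and 7, since intact, healthy vacuoles tell you to keep waiting. Fix both treated arms together at about day 12, and normalise each to its own atovaquone-free plates, fixed earlier while countable.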